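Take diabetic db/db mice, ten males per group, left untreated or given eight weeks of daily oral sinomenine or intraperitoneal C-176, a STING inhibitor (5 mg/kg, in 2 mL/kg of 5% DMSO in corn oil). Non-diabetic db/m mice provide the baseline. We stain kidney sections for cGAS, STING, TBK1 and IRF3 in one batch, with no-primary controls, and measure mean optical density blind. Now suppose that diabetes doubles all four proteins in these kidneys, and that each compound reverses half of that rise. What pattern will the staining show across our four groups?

Setting each protein in db/m kidney at 1, diabetes raises it to 2, and reversing half of that rise leaves 1.5. The treated kidneys therefore contain 25% less than the untreated diabetic kidneys, but 50% more than baseline. The question is whether staining will preserve that order.

One risk is that chromogenic staining is not strictly proportional to antigen. Enzyme amplification and dense deposits can compress differences at the dark end. To erase the treatment effect, however, the signal would have to be nearly saturated at 1.5 times baseline. With titrated antibodies and moderate development in a single batch, some compression is much more likely than a complete plateau.

Another is that diabetic kidneys can accumulate immunoglobulin and other plasma proteins, raising background, particularly with an anti-mouse secondary antibody. This would have to rival the specific differences between groups to distort their order, and no-primary sections from each group would reveal background of that size.

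It might also seem that C-176, which blocks STING palmitoylation and activation, should leave total protein staining unchanged, especially for upstream cGAS. That would matter when predicting the drug's biology, but here the fall in all four proteins is assumed, and the antibodies will report it however it arises.

The expected pattern is therefore the same for cGAS, STING, TBK1 and IRF3: weakest staining in db/m mice, strongest in untreated db/db mice, and similar, intermediate staining in the sinomenine and C-176 groups. Background-corrected optical densities would ideally approach 1 : 2 : 1.5 : 1.5, although the measured fold changes will probably be somewhat smaller and vary between antibodies. This would show partial normalisation of protein abundance, without by itself measuring pathway activation or showing that the two compounds share a mechanism.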